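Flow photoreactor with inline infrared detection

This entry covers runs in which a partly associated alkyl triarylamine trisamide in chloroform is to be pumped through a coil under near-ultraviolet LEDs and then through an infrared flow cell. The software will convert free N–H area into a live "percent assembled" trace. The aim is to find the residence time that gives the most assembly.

The LEDs also oxidise this compound, and the software counts all lost free N–H absorbance as bonding. Tuning for the highest trace therefore risks tuning for oxidation.

1. Feed an illuminated coil and a covered coil from one reservoir, matching residence time and outlet temperature. This separates the effects of light from those of ageing and warming.
2. Save whole infrared spectra and take UV-Vis-NIR spectra directly at both outlets. A single band area cannot reveal oxidation, whereas extra loss at 3433 cm⁻¹ with new absorption near 1566 cm⁻¹ and 820 nm does.
3. Inspect the bands that grow. Conventional stacks give bands near 3290 and 1655 cm⁻¹. The broad feature near 3200 cm⁻¹ arises from photo-oxidised species, so keep it out of any stack integral. If EPR is available, comparing radical counts with product band growth offers some support for the assignment.
4. Evaluate α = 1 − A/A₀ for each stream. A is its free N–H integral, and A₀ is the integral for wholly dissociated, neutral compound, scaled to the feed concentration and cell path so that the two are comparable.
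5. Relabel the trace "maximum bonded fraction" whenever oxidation accompanies the loss. This is the essential step, because an apparent gain of 20 points or so can include any amount of oxidation's effect. Log the covered stream as an estimate and the lit stream as a limit.
6. Apply no radical correction. EPR registers only about one molecule in twenty even when half the neutral ultraviolet band has gone, so a low count neither clears the run nor tells you what to deduct.
7. Collect both streams at each candidate setting for structural analysis. Small-angle scattering should pick up large, long-lived assemblies, though small ones can escape it. Adopt the residence time with the strongest structural evidence of assembly over its covered control.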